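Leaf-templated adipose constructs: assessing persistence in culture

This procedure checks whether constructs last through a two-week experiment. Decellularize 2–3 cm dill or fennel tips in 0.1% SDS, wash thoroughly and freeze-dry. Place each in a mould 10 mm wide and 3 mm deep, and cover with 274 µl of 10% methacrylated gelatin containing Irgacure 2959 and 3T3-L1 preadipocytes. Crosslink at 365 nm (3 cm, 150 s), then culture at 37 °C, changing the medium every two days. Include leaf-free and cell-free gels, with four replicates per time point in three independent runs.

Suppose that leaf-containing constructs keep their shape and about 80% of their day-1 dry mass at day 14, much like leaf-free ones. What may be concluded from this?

Let's start with what the balance sees, which is everything left after drying: gelatin, leaf, cells and medium solids. Our 274 µl of 10% methacrylated gelatin supplies about 27 mg of polymer, so 80% retention corresponds to something like 22 mg, allowing that some soluble material leaves before day 1.

Could something else stand in for that mass? Cellulose will survive culture, but a decellularized dill or fennel tip should weigh roughly a milligram or a few. Cells and their matrix probably add less, and the cell-free gels check their contribution. Medium salts contribute at both time points. These could shift the percentage somewhat, but we would need many times the likely leaf mass to conceal the loss of most of the gel.

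Next we might worry that the leaf shades the gelatin or otherwise hinders curing. What would we see if it did? Uncrosslinked gelatin melts at 37 °C, so a badly cured construct would slump or dissolve, leaving a bare frond after several medium changes. Using day 1 as the baseline could hide an immediate loss, but a large one would show as a shrunken or misshapen gel. Here the shape holds, and later mass loss matches the leaf-free controls. That makes physical sense, since these are fine, largely depigmented strands in a gel only about 3 mm deep, with light scattering around them. Small softer patches remain possible, but they evidently don't compromise persistence.

We can therefore conclude that the constructs cure well enough to last through two weeks under these culture conditions, losing about a fifth of their day-1 dry mass, and that the leaves cause no evident loss of bulk stability. They are physically suitable for the planned experiment. Cell viability, adipogenesis and channel patency are separate questions with their own readouts.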